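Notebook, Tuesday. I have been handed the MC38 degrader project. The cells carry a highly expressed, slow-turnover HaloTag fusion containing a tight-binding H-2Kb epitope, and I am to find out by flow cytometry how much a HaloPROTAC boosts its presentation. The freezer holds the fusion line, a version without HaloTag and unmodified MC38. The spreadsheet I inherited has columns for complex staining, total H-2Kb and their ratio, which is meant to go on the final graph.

That ratio assumes the degrader cannot move the denominator. Can it? One epitope among thousands sounds negligible, but I am releasing hours' worth of protein at once. If peptides limit class I export and stability, I could gain H-2Kb molecules on the surface. Dividing would then cut my fold induction by whatever factor H-2Kb gained, so the ratio goes.

Instead I will subtract stained unmodified cells from the complex signal, calculate 100 × (1 − vehicle/treated), and graph totals alongside. I need samples from half an hour to a day, including two hours, with fusion abundance measured throughout.

I still need evidence of specificity. H-2Db cannot present this epitope, so I will order an antibody specific for it and treat all three lines with drug and vehicle. H-2Kb rising alone, only in the HaloTag line, would fit extra peptide supply. Movement in unmodified cells would mean an antigen-independent effect. Both allotypes rising only with the fusion would suggest other epitopes or effects of its loss.

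The precedent is a single macrophage line, so I must measure whether MC38 totals move at all.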